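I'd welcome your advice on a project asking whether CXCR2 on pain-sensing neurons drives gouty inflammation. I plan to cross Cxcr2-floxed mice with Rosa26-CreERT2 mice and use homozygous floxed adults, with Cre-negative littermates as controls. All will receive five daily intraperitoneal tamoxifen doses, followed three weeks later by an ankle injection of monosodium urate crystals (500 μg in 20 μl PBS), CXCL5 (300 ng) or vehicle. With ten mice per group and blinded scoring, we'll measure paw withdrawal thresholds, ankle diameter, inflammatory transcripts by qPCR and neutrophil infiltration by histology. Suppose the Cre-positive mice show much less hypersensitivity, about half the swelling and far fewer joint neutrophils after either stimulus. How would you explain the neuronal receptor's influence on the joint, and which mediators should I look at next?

Rosa26-CreERT2 is expressed throughout the body, so tamoxifen will delete Cxcr2 in bone marrow as well as in sensory neurons. That matters greatly here, because neutrophils depend on CXCR2 to leave the marrow and enter inflamed tissue, and CXCL5 attracts them directly through it. Waiting three weeks won't restore the receptor, since new neutrophils arise from recombined stem cells. Your Cre-negative littermates control for tamoxifen but retain CXCR2 everywhere.

Loss from neutrophils could therefore explain your entire result. Fewer would reach the joint, giving less swelling, less IL-1β and prostaglandin E2, and less nociceptor sensitisation. You could conclude that CXCR2 contributes to the response, but you could not assign that contribution to neurons.

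Before pursuing mediators, I would restrict the deletion using Nav1.8-Cre, or Advillin-CreERT2 if you want adult induction across sensory neurons. Confirm receptor loss in dorsal root ganglia, along with normal neutrophil CXCR2 and chemotaxis. If you must keep the present cross, reconstitute both genotypes with wild-type marrow before tamoxifen. That would test whether the protection depends on blood cells, although any remaining effect could still involve other non-neuronal tissues.

If neuron-restricted deletion still reduces swelling and recruitment, neurogenic inflammation becomes a reasonable explanation. I would then measure CGRP and substance P release in the joint, since they promote vasodilation and plasma leakage respectively, and test CGRP and NK1 receptor antagonists.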